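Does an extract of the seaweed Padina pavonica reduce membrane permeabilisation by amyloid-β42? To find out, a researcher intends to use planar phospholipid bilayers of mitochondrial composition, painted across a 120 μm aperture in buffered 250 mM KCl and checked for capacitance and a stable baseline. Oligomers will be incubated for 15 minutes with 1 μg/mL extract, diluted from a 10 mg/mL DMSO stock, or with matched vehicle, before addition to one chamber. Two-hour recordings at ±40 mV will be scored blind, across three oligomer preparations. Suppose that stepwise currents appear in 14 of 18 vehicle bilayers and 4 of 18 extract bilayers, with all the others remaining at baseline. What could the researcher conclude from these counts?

I'll follow the peptide from the tube to the current trace. It first spends 15 minutes with extract or vehicle. The stock has been diluted 10,000-fold, leaving 0.01% DMSO in both arms, which is too little to matter. Some peptide will stick to the tube, but that should be similar in both arms unless the extract changes the oligomers. If it coats them, remodels them or clumps them so that fewer reach the membrane, I would count that as a way of reducing permeabilisation.

Next the mixture enters the chamber, and the extract comes along. Could its lipophilic constituents make the bilayer leaky and confuse the scoring? That would add currents to the extract arm, whereas this arm has fewer. The 14 extract bilayers without steps also stayed at baseline, so there is no background leak hiding pores. At worst, some of the four positives were caused by the extract, and the protection is slightly underestimated. Extract could instead enter the bilayer and make it more resistant, though dilution in the chamber makes that less likely, and it would still be a real reduction.

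Finally, inserted peptide becomes a current and then a yes or no score. A film too thick to accept pores would stay falsely silent, but the capacitance check guards against that, and I see no reason for such films to cluster in one arm. The score does leave behind information about pore size and lifetime.

So I would conclude that the extract reduces the incidence of amyloid-β42 permeabilisation in these bilayers, from 78% to 22% over two hours. That is about a 70% relative reduction, with Fisher's exact p roughly 0.002, although its size is imprecise with 18 bilayers per arm. The counts do not identify the active constituent, distinguish action on the peptide from action on the membrane, or establish protection in cells.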